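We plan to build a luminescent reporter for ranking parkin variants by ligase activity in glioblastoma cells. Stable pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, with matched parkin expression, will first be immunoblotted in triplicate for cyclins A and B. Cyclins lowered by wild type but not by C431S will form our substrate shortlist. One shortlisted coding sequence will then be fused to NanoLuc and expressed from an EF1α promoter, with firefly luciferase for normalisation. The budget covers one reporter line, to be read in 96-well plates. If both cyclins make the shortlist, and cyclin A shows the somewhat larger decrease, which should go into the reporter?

The larger decrease makes cyclin A tempting, but I need to know whether that decrease would carry over to the reporter. With only the coding sequence expressed from EF1α, the fusion will mainly report protein turnover. Any regulation through the cyclin's own promoter or untranslated regions will be lost.

What does the shortlist establish? Matched expression removes parkin dosage as an explanation, triplicates guard against a stray blot, and C431S shows that the effect needs catalytic activity. None of that tells me the cyclin itself is degraded faster. Parkin could ubiquitinate something upstream and thereby reduce cyclin transcription or hold cells in G1. Both cyclins are scarce in G1, so seeing them fall together is just what I would expect from slower cycling. A transcriptional decrease could pass the screen convincingly and leave my only reporter line unresponsive.

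Could I favour cyclin B instead? It has the same weakness. Both proteins also carry destruction signals recognised by APC/C, so either fusion could dim simply because more cells are in G1. Firefly corrects for cell number and general expression, but would not correct for that. A modest difference in band intensity therefore gives me little basis for choosing.

The three pools already exist, so I can test the relevant property cheaply. I would transiently express each NanoLuc fusion at a low level with firefly and look for a ratio lowered by wild type but not by C431S. I would make that comparison with the pools held at the same cell-cycle stage, such as an S-phase block, where both cyclins are normally fairly stable.

Choosing cyclin A from the blots alone carries a substantial risk of spending the budget on a line that cannot rank ligase activity. I would commit to whichever fusion shows the clearer wild-type-specific loss in that test, even if it is cyclin B, and build neither if neither responds.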